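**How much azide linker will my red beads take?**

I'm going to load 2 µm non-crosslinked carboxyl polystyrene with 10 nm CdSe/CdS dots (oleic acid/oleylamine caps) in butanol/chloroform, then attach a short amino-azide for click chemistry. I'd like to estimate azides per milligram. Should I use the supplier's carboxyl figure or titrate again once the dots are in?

Neither will give you that number. Your dots will gather at the surface, and you should expect to keep only around a third of the original small-amine coupling. Titrating again makes matters worse, since the acid count goes up with loading and lands roughly an order of magnitude above what you can attach.

Use N-APPA, an amine that releases a chromophore on reduction, on the red beads themselves:

1. Give 5 mg an hour with excess EDC/sulfo-NHS in pH 5 MES.
2. Move them into pH 8 phosphate with 0.2 µmol N-APPA overnight.
3. Wash well, then incubate in 4 mM TCEP for 45 minutes.
4. Spin down and read the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹).

For a 1 mL release volume and a 1 cm cuvette, multiply the absorbance by 25 to get nmol/mg. You're only supplying enough reporter for 40 nmol/mg, so include a higher dose to make sure you've reached the plateau. Plan your linker reaction around that plateau value.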